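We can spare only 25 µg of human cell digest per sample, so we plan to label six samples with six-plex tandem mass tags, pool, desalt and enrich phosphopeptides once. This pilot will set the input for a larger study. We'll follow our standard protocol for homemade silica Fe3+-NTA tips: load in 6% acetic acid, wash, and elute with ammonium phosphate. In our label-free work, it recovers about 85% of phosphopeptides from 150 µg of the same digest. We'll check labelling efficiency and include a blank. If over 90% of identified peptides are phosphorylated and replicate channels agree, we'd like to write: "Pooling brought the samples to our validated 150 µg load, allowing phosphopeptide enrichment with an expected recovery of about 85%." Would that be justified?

Six samples of 25 µg do give 150 µg, less handling losses, so overloading is no concern. The 85%, however, was measured on unlabelled peptides, and the question is whether tagged ones behave the same way on your tips.

Leftover reagent and labelling buffer could disturb binding, but desalting should largely remove them. The tags themselves stay. Each adds about 229 Da at the N-terminus and at every lysine, making the peptides bulkier and generally more hydrophobic. The phosphate can still coordinate iron, but your loading and elution solutions, as described, contain no organic solvent. Tagged peptides could therefore stick to plastic or the support, or be captured and released with different efficiency. The loss might be small, but matching the mass doesn't establish that.

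Would your checks reveal it? The phosphorylated share of identifications describes the purity of what came off the tip, and could exceed 90% whether you recovered 85% or 30%. The channels pass through the tip together as chemically equivalent molecules, so they suffer the same losses and would still agree. Labelling efficiency and the blank don't register missing material either. Every check could pass with poor recovery, and you would then size the larger study on the wrong number.

So the sentence would not be justified. Keep the pooled design, but measure recovery once on 150 µg of labelled, non-precious digest. Label two equal portions of a varied phosphopeptide standard with different tags, adding one before enrichment and the other to the eluate. Their reporter ratio estimates recovery, and that figure should set your input. Until then, write: "Samples were pooled to a nominal 150 µg and enriched using a protocol established for unlabelled peptides; recovery of labelled phosphopeptides was not determined."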